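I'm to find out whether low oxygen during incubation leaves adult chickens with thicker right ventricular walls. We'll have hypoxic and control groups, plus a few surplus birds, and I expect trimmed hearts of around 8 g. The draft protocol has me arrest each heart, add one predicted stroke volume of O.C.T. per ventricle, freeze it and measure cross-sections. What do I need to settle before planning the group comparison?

The fill comes first, since a torn wall gives me nothing to compare. A full stroke volume can rupture a bird heart's right wall at freezing. I'll start each ventricle at half, 0.5 × 0.175 × M^1.05 mL for M grams, or about 0.78 mL at 8 g. That fraction isn't established for hearts this large, so I'll try it on the surplus birds, inspecting the right wall before freezing and after sectioning. If it tears, I'll try less. Once walls stay whole and cavities clear, both incubation groups get that same fraction.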